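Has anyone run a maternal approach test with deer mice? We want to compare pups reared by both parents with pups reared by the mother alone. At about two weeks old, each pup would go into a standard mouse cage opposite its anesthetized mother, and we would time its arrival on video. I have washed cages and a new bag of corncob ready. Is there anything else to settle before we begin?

Settle the bedding first. In laboratory mice around 13 days old, a completely clean floor can leave most pups frozen in place, probably because it is unfamiliar. Having the mother there does not reliably overcome this. If your pups react similarly, a rearing effect on fear could look like an effect on attachment.

The starting recipe for laboratory mice is 30 cc of soiled bedding from the pup's home cage stirred into 100 cc of clean corncob. Cover the floor evenly. After each pup, wash and dry the cage and put down more of that litter's mix. Keep the mother and waiting pups warm.

I would not assume this transfers to deer mice. Rat pups, for example, can be tested without soiled bedding in much longer trials. Try separate untreated pups from several litters on each floor for five minutes, scoring immobility and arrival. Choose conditions in which most reach the mother, adjusting bedding for freezing and duration for slow walking. Then use those conditions for both rearing groups.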